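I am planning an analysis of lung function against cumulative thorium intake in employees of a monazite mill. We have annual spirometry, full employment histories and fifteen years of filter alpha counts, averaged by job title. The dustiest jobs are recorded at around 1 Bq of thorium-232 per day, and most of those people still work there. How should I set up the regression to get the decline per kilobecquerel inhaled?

Validate the intake axis before fitting anything. Job averages can understate intake severalfold, and if every intake were three times too low, your slope would be three times too steep.

Invite long-serving staff from the dusty jobs, plus unexposed controls, to give repeated 24-hour urine samples for ICP-MS. At your recorded intakes, expect roughly 0.2 mBq/day, which is readily detectable. Subtract the control level and divide by the current ICRP prediction for 1 Bq/day over each person's employment, assuming Type S absorption, nose breathing and measured particle size. Compare the resulting daily intake with the air estimate for matching years. Obtain lung counts too if possible, since urine estimates depend strongly on dissolution rate.

Meanwhile, verify coarse-dust sampling efficiency, alpha self-absorption and breathing rates. Use arithmetic means, and review jobs whose geometric standard deviation reaches 2.5. Investigate persistent disagreements and reassess those individuals, without borrowing a correction factor from elsewhere.

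Then regress lung function on cumulative intake, allowing for age, height, smoking and repeated measurements. Show how the slope changes across plausible intake assumptions.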